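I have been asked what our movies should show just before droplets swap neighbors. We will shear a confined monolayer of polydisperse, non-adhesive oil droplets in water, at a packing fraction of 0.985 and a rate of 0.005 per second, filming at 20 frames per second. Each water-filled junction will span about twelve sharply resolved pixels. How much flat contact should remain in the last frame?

Resolution would be most people's concern, but twelve pixels per junction is enough to see even a fairly short contact.

The tempting calculation uses a bulk rate as the clock for a single event. Strain advances only 0.00025 per frame, so a smoothly shrinking contact should be almost gone when last seen. Yet small parts of a system can move quickly however slowly the whole is pushed. Here the shear rate describes the monolayer, and applying it to one contact would make my estimate far too short. I might then blame the leftover length on unexpected stickiness.

What is known for these emulsions is that a flat stretch about one junction width long can vanish within 50 milliseconds, even without adhesion. The mechanism is unknown, and that size is only an order of magnitude.

So I will predict roughly a dozen pixels. To refine that, I will track many contacts, recording flat length, junction width and junction center separation, and take the onset of rapid collapse as the threshold. I will then vary frame rate and shear rate to see whether it holds.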